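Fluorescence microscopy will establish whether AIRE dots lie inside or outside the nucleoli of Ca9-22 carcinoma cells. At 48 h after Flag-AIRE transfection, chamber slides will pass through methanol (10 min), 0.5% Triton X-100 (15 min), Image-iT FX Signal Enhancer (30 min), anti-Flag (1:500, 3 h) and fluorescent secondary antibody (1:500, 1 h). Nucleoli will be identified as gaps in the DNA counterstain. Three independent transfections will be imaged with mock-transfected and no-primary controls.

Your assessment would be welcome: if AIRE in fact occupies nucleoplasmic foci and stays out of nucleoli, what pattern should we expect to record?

Tagged AIRE first encounters methanol, which precipitates proteins, and then Triton, which can remove poorly retained material. Some diffuse AIRE may be lost and nuclei may shrink slightly. However, AIRE foci are large protein assemblies that should precipitate in place. A false location would require them to move across the nucleolar boundary during rapid fixation, which is unlikely.

The signal enhancer merely blocks nonspecific binding, and the antibodies then mark accessible Flag. Dense nucleoli can restrict antibody entry, but that could only hide a nucleolar pool, which is absent in the case posed.

At imaging, foci above or below a nucleolus could project onto it, and a large overexpression aggregate could create its own DNA-poor gap. Ordinary foci are roughly a micrometre or less across, whereas nucleoli usually span several, so optical sections of moderately expressing cells should distinguish them. Fibrillarin co-staining would resolve doubtful cases.

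The expected record is discrete Flag-positive dots scattered through the nucleoplasm of transfected cells, with the large DNA-poor nucleoli unstained and occasional dots at their edges. Some cells may also show diffuse nuclear or cytoplasmic filamentous staining. Mock-transfected and no-primary controls should lack the dots.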